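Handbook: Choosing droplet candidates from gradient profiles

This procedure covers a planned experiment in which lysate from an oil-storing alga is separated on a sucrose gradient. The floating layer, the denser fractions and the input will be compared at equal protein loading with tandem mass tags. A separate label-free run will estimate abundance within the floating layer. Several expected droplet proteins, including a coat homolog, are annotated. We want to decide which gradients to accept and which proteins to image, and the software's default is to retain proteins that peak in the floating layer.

1. Assess each gradient with several markers. Expected droplet proteins should rise in the floating layer while chloroplast and cytosolic proteins fall. Repeat a gradient in which nothing separates, since plentiful coat protein does not demonstrate purification.

2. Keep the gradient if only the coat homolog is flat, and set no threshold from its profile. In Lobosphaera incisa, the abundant major droplet protein shows essentially no enrichment, yet its fusion targets droplets in tobacco pollen tubes. A peak requirement could lose a similar protein here.

3. Add an abundance route to the default filter, as this is what recovers such proteins. Among those with at least two peptides in every floating-layer replicate, admit the top 10% by length-normalized label-free abundance, regardless of profile.

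4. Try abundant proteins that peak or resemble coats first, with a few slots for abundance alone. Image the fusions against a neutral lipid stain, because abundant proteins can fail to localize.

When the other markers separate, accept the gradient and send the abundant coat homolog for imaging, even without a peak.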